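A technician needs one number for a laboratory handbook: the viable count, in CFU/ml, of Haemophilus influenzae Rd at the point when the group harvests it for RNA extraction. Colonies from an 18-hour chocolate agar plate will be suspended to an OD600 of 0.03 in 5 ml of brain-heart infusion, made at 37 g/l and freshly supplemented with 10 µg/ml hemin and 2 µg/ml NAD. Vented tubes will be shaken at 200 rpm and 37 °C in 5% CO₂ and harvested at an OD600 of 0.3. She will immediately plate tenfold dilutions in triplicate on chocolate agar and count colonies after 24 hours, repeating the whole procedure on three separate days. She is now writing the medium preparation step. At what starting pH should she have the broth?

Brain-heart infusion made at 37 g/l typically comes out at pH 7.4, give or take 0.2, which suits H. influenzae. Before we write that down, let's ask whether anything in this procedure would make it the wrong starting point.

The CO₂ is the first candidate, because it dissolves and acidifies the broth. However, standard BHI contains phosphate and plenty of buffering peptides, so we expect a modest fall that leaves it near neutrality. Starting more alkaline to compensate would solve no evident problem. The cells also make acid from glucose, but we are only going from an OD600 of 0.03 to 0.3, a little over three doublings, in a small shaken culture. Substantial acidification is mainly a concern at higher densities. As for the supplements, both are added fresh, and a few hours near neutral pH gives us no reason to expect either to become limiting.

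Could we get three beautifully consistent counts and still put the wrong number in the handbook? We could if we assumed that turbidity meant live cells, for instance when the inoculum from an 18-hour plate contains dead ones. But tenfold growth dilutes their contribution, and she is measuring viability directly by plating at once. We could also go wrong if her cultures differed from those used for RNA, since cell size and viability at a given OD depend on growth conditions. That argues against inventing a special pH for the count, because we want it to describe the group's ordinary harvest. Her three separate days will then show us how much it varies.

So we can be very confident in the usual choice. She should write: "Prepare BHI at 37 g/l, pH 7.4 ± 0.2 at 25 °C after autoclaving, and add hemin and NAD to the cooled broth just before use." It should normally reach that pH without adjustment.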